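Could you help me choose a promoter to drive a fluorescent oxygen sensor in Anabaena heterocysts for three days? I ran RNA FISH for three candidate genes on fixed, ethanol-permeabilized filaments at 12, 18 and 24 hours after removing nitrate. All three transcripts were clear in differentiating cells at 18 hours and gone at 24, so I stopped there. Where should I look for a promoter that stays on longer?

Keep all three candidates, and repeat with harvests at 24, 36, 48 and 72 hours. Heterocysts can go blank around one day and label again around two, probably because the fresh envelope blocks permeabilization and later loosens. Evidence for that timing is thin, so check access with a ribosomal RNA probe at each harvest. Don't dismiss late positives as new proheterocysts: a thick envelope with low pigment fluorescence marks a mature cell. Because those cells may be an aging subset, confirm sustained expression by RT-qPCR on enriched heterocysts before choosing your promoter.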